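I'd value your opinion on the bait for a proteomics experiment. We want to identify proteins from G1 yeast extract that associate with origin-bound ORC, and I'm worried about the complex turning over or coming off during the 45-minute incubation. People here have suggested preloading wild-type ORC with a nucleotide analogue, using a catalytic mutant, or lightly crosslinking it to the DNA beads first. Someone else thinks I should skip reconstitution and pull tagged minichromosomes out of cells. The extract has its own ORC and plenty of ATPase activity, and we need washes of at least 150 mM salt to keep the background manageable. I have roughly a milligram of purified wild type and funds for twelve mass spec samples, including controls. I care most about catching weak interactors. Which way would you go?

I'd use wild-type ORC on origin beads with ATP and a regenerating system, without crosslinking it first. Origin DNA suppresses ORC's ATPase, and replacement by extract ORC still gives you the right bait. Your weak partners are more likely to be lost during washing.

Start with 5 pmol of ARS1 DNA, 10 pmol ORC and 1 to 2 mg extract per sample, with 3 mM ATP, 20 mM creatine phosphate, creatine kinase and competitor DNA. That uses only about 50 µg ORC overall. Wash three times, quickly and cold, in 150 mM potassium glutamate with ATP, then elute with nuclease to leave bead contaminants behind.

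First, blot for retained ORC at 0, 15 and 45 minutes. If it falls, add soluble ORC or shorten the incubation.

Spend the twelve samples on triplicates of origin and ORC-binding-site mutant DNA, each with and without crosslinking after the incubation. Try 0.1% formaldehyde for five minutes, quenched with Tris, to hold weak partners through the washes.

ATPγS is better if you want stalled loading intermediates, since it also inhibits hydrolysis by Cdc6 and MCM, but keep it present throughout, because preloaded analogue can exchange. I'd skip the usual catalytic mutant, Orc4-R267A. It can lose ATP-stimulated origin binding at around 150 mM KCl with competitor DNA, so you could end up with less bait. Crosslinking beforehand risks damaging interaction surfaces, so reserve it for severe bait loss. Minichromosomes win if native chromatin matters most, at the cost of yield and background.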